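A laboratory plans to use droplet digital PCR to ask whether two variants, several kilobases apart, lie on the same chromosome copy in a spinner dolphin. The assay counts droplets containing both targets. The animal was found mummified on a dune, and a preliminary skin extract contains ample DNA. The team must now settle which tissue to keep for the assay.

Ordinarily one keeps whatever yields most, but mass does not reveal whether two sites remain connected. Suppose breaks occur randomly at a rate b per base. Sites separated by L bases stay joined with probability exp(−bL), so N copies supply N × exp(−bL) informative molecules.

Concentration reflects N and is nearly blind to b, because cutting DNA leaves its mass unchanged. Extra tissue raises N only proportionally, whereas lowering b helps exponentially. We should therefore minimize breakage first and make up the quantity afterward.

Sunlight and weather probably raise b in skin, while dried interior muscle is protected. Storage also matters, since frozen muscle tends to remain more intact than muscle in room-temperature ethanol. The team should thus cut deep dorsal muscle, bag it without ethanol, and hold it at −20 °C, taking enough for repeated extractions.

The tissue ranking has limited and conflicting support, so they should compare both extracts on a gel. They should also check host fraction by shallow sequencing, because microbial DNA adds nothing to N.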